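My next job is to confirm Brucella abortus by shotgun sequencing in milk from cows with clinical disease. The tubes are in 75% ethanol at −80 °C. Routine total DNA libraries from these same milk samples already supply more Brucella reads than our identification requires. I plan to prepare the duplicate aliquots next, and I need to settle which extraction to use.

Would host reads hide my target? They can when Brucella is scarce, and then I would use HostZERO depletion, since a few tens of cells per mL stay detectable even after ethanol storage. But these samples already give enough reads without it. Removing cow DNA would add handling and could skew the bacterial profile, with no benefit to the identification. I will keep the duplicates contained until inactivated, include my negative milk and blanks, and extract total DNA as usual.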